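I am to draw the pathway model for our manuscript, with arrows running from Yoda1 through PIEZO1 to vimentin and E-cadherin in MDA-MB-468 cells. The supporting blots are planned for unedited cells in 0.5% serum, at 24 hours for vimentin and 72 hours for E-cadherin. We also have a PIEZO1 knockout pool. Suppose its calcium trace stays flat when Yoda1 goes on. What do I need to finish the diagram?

Above all, I need the knockout on both blots, because each arrow is a separate claim. That means pool and matched control, each with vehicle and our working dose of Yoda1, harvested side by side at each protein's time point. I will compare the drug's effect between the two populations and route through PIEZO1 only the portion that disappears.

A flat trace can't supply those arrows. In this line and serum, a pooled knockout silences the immediate calcium response but only partly undoes the vimentin gain and E-cadherin loss. Elsewhere, late effects often do go away with the channel. Since findings vary by lab, I want to see ours.

If something is left, I mustn't draw a branch marked "off-target", as the pool could still carry working alleles. I would first try repeating the comparison in validated null clones, beginning with the protein our argument leans on most, since cloning takes weeks.

I'll request the extra lanes today and give any leftover response an arrow with a question mark.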